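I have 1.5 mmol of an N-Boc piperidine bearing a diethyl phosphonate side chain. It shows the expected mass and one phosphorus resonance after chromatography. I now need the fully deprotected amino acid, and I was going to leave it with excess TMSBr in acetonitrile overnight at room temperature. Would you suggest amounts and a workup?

Include thiol silica and triethylamine from the start. Your esters will generate 3 mmol of ethyl bromide, and the unmasked piperidine may not stay protonated, even in a base-free mixture. Any N-ethyl product will probably survive extraction and desalting.

Slurry the substrate under nitrogen in dry acetonitrile with 6 mmol of triethylamine and dry 3-mercaptopropyl silica supplying 6 mmol of thiol (5.0 g at 1.2 mmol/g). The thiol is there to intercept ethyl bromide, so do not use the base by itself. Drip in 12 mmol of TMSBr at 0 °C, then stir at room temperature until quenched samples show complete deprotection by LC-MS.

Filter, rinse with acetonitrile, concentrate and stir for an hour in aqueous methanol. Add aqueous methanol washings of the silica, then desalt by ion exchange. Only then inspect the proton spectrum, since triethylammonium resembles N-ethyl. An M+28 impurity could be N-ethyl product (methylene near 3.2 ppm) or monoester (near 3.9 ppm).

These quantities are reasoned estimates, so rehearse on a tenth of your batch.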